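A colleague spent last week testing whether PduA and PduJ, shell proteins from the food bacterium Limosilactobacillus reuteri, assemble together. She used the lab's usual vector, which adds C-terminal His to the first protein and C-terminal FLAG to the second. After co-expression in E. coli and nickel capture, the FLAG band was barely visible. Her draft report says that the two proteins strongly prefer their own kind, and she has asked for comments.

A partner band reflects where the tags sit as well as how readily the subunits mix. Tag placement can promote bait cleavage or weaken the signal, so one arrangement cannot support her conclusion. She should co-express all four combinations of N- and C-terminal tags, alongside His-tagged PduA with FLAG-tagged PduA as a benchmark for efficient mixing. She should then judge association using the arrangement with plentiful, intact bait and the strongest partner band. Opposite ends suit Synechocystis CcmK3 and CcmK4, but only her own screen can show what suits this pair.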